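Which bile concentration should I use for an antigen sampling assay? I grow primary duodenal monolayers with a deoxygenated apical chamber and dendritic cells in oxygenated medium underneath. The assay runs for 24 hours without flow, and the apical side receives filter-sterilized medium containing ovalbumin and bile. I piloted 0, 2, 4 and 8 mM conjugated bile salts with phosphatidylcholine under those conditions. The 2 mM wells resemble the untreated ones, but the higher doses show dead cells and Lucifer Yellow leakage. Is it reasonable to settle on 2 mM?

Yes, provided it holds up across replicates.

Damage from bile alone can mislead when the final experiment also contains live commensals. In a static, hypoxic chamber, bile and bacteria can each injure a monolayer that survives the two together, so the dose has to be judged in inoculated wells. Your apical medium is filter-sterilized, and you add no organisms. The wells you piloted already represent the final assay, and their damage is a good reason to reject a dose.

Finish it as an ordinary tolerance test.

1. Repeat the series in replicate, keeping bile salt to phosphatidylcholine at 4:1. Retain the ovalbumin, dendritic cells, apical hypoxia and full 24 hours. Add 3 mM if getting closer to the fasted level of about 4 mM matters to you.
2. Quantify live/dead staining in several fields per well. A dead sheet of cells can still look continuous by brightfield or actin staining.
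3. Calculate Lucifer Yellow permeability as basal volume × basal concentration / (area × time × apical concentration). Using mL, cm² and seconds gives cm/s.
4. Set acceptance margins from the variation among hypoxic wells without bile, and require both viability and permeability to fall within them.
5. Check basal cytokines against the same reference, since background inflammation could alter how the dendritic cells handle antigen.
6. Take the passing dose closest to 4 mM, which is currently 2 mM, and confirm it for each donor.

Do not move the repeat into air for convenience, because cells can tolerate a dose there that kills them under hypoxia. There is also no reason to keep 4 mM just because it is physiological. Ovalbumin would pass through the damaged layer, and you could mistake that leakage for sampling.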